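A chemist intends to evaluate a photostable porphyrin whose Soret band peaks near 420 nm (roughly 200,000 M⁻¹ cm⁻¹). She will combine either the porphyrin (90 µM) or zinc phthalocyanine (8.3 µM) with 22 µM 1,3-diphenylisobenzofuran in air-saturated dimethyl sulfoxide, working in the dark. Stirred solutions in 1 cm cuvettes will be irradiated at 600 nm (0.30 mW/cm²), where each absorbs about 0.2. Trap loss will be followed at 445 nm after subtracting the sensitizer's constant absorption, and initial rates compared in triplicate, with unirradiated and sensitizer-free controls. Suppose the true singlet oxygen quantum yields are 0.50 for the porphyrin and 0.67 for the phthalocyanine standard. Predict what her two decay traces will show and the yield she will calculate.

Let's first check that she can see the trap. At 90 µM, the porphyrin's Soret absorbance is about 18, so a measurement near the trap's usual 415 nm maximum would be hopeless. At 445 nm, though, we are 25 nm down the side of a normally narrow band. If a few percent of the peak remains, the background is roughly 0.4 to 1, with the trap adding a few tenths at most. That is measurable, and a constant background subtracts cleanly. We would need more than about a tenth of the peak to remain before stray light seriously flattened the trace. An unusually broad or aggregated Soret band could do that, but her starting spectrum will show whether total absorbance is below about 2.

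Next, could the more concentrated porphyrin quench its own singlet oxygen? Even a generous rate constant of 10⁸ M⁻¹ s⁻¹ gives about 10⁴ s⁻¹, against roughly 2 × 10⁵ s⁻¹ for decay in this solvent. We would lose about 5% at most, and probably less.

Now we can estimate the rates. Both solutions absorb 37% of the 600 nm light, which the trap does not absorb. With the cuvette face fully illuminated, that is roughly 0.55 µM of photons per second, producing 0.28 µM of singlet oxygen per second with the porphyrin and 0.37 with the standard. The trap catches roughly a tenth, and the same fraction in both because its starting concentration is the same. Dissolved oxygen is in ample excess.

We therefore expect two smooth, approximately exponential decays, with half-lives of very roughly five to ten minutes and essentially flat controls. The porphyrin's initial slope will be about 0.75 times the standard's, so she will calculate 0.67 × 0.75, or about 0.50.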